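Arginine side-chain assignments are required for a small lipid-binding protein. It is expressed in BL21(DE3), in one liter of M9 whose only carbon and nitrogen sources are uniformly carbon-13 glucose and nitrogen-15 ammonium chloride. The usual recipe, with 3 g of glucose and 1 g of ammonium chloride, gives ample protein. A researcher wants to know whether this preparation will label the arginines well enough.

It will. Dose becomes a concern when labeled arginine must compete with arginine that cells make from unlabeled nutrients. Strong incorporation then usually requires 80–120 mg/L, about twice the biomass estimate, though reports are mixed and that range should be tested locally. Here the glucose and ammonium themselves carry the isotopes, so the arginine the cells synthesize is already labeled. No supplement is needed. Follow the usual recipe, keep carryover from rich starter medium small, and confirm overall enrichment by intact mass before recording the assignment spectra.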